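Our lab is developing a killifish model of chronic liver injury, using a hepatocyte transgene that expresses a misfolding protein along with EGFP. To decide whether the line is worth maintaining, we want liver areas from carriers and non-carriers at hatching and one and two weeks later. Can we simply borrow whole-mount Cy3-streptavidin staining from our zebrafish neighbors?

You can, once you confirm that it outlines normal killifish liver, but preserve EGFP as well. Streptavidin reports the cells' own biotin, so injured livers might go dark without getting smaller. UHRF1 overexpression abolishes this staining in zebrafish, though your model may differ.

Capture both signals at each age. If carriers lose staining, measure them by EGFP and non-carriers by streptavidin. Before doing so, trace both labels in carriers young enough to show both, and require closely matching areas. Section a few older fish to confirm that EGFP still covers the organ.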